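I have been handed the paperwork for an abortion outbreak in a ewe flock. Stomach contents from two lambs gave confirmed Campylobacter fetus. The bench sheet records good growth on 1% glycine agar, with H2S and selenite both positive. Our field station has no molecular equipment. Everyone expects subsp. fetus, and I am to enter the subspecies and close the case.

Only one glycine concentration appears on this sheet, and both subspecies can grow at it. Subsp. *venerealis* may withstand 1.1%, and its intermedius biovar would match the other two reactions as well. Sheep abortion makes *fetus* likely, but these tests have not demonstrated it.

I will retest both lamb isolates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), calculated with the blood included. Duplicate plates will get a McFarland 1 suspension and about three microaerobic days at 36–37°C. Because support for the cutoff is thin, I want genotyped *fetus*, classical *venerealis* and intermedius in the same run. All should grow on plain medium, with only *fetus* continuing past 1.1%.

If my isolates clearly grow at 1.2% or higher, I can enter presumptive *fetus*. If they stop sooner, they are presumptive intermedius and go off for genetic confirmation. Doubtful growth gets repeated, and my entry will list the levels tested. For today, the case stays open with the subspecies undetermined and *venerealis* not excluded.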